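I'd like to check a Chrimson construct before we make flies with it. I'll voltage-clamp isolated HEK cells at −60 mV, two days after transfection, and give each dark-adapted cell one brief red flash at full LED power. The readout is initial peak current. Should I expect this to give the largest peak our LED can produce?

You're equating the strongest stimulus with the strongest response, which can fail when other processes intervene between them. In behaving flies, an optogenetic effect can fade or flip as the light brightens, so a full-power null needs following up at lower doses. The reason is unsettled, but the candidates need something beyond initial channel opening: changing voltage, opsin adaptation, a circuit, or an animal that senses light.

Your measurement has none of these. The cell is isolated, its voltage is held, and you read the first peak after darkness. More photons open more channels until the response saturates.

So yes, expect an inward current with the largest peak your LED can evoke. Go ahead with the single full-power flash.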